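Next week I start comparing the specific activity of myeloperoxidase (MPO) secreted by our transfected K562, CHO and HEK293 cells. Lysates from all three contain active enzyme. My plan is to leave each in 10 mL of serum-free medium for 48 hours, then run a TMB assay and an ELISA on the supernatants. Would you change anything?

Put catalase in the medium while the cells are secreting. Otherwise, hydrogen peroxide permanently inactivates a different share of each line's MPO, and your ELISA counts that share anyway.

Use complete medium, exclude light, and refresh daily. Starting near 0.5 µM catalase, find one dose where specific activity stops rising in all three lines, keeping untreated flasks for comparison. Add another 50 nM on collection.

Before TMB, capture MPO with immobilized antibody and wash, or catalase will consume the reaction's peroxide. Only differences remaining at saturating catalase suggest different enzymes.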